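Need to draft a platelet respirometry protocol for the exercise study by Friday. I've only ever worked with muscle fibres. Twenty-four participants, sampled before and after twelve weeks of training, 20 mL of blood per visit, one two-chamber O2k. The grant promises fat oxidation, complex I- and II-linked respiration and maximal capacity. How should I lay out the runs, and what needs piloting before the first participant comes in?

I'd measure maximal capacity in one chamber and fat oxidation in the other, because 0.5 mM octanoylcarnitine can lower uncoupled NADH-linked respiration in platelets. That makes 48 runs, at two participants a day at most, allowing about four hours each including preparation and cleaning. Sample fasted, at the same time of day, 48 to 72 hours after exercise.

Collect into EDTA and keep everything at room temperature, because cold and rough handling activate platelets. Spin at 200 g for 10 to 15 minutes without the brake, take the plasma well clear of the buffy coat, add 1 µM prostaglandin E1 and pellet at 1,000 g for 10 minutes. Resuspend gently and count. Expect one to three billion platelets, enough for 400 million per 2 mL chamber in MiR05 at 37 °C. Unlike fibres, they need no hyperoxygenation and are permeabilized in the chamber.

In both chambers, record routine respiration, then add digitonin, 2.5 mM ADP with magnesium and 0.1 mM malate. Add octanoylcarnitine to chamber B only, then 10 µM cytochrome c to both. Fat oxidation is B's flux after cytochrome c minus its low-malate flux. Follow in both with 5 mM pyruvate, 2 mM malate and 10 mM glutamate for complex I, and 10 mM succinate. Titrate CCCP in 0.25 to 0.5 µM steps for maximal capacity, then add 0.5 µM rotenone for complex II and 2.5 µM antimycin A for background. Report complex I, complex II and maximal capacity from chamber A.

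Pilot on four or five volunteers. First find the lowest digitonin dose giving maximal flux with succinate, rotenone and ADP. Next titrate octanoylcarnitine from about 25 µM to the lowest saturating dose. Palmitoylcarnitine, from about 5 µM, is better if long-chain oxidation matters. If you want duplicates, run B's protocol in both chambers only after confirming that its complex I and maximal rates match A's. Agreement after rotenone isn't enough, since rotenone hides any inhibition of the NADH pathway. Finally, test how long preparations keep and repeat donors on separate days, to see whether the small fat signal can resolve a training effect.

Normalize to a count from the chamber before digitonin, and freeze a pellet for citrate synthase.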